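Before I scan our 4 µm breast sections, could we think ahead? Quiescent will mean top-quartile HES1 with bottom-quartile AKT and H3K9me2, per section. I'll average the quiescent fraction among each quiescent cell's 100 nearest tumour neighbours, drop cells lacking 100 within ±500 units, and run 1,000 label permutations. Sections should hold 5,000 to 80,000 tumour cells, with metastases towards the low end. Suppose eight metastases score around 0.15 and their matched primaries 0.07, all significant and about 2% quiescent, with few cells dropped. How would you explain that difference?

With 2% quiescent, random labelling gives about two quiescent cells per 100 neighbours. You'd be seeing seven in primaries and fifteen in metastases, so overall abundance doesn't explain the gap.

My first thought is whether smaller sections could inflate the score. That would need the neighbourhood or its chance expectation to change with section size. But you always take 100 neighbours, which is only 2% of even your smallest section, and the shuffled expectation stays near 0.02 throughout. A 5,000-cell section still has about 100 quiescent cells to average over, so it will be noisier without being pushed systematically upwards. With few cells dropped, the distance cutoff isn't selecting much either. Size does affect permutation p-values, so I'd test the difference on the eight paired scores themselves.

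I'd read it as a real difference in spatial organisation. Quiescent cells, as you've defined them, are equally common in both, but cluster more strongly in the metastases, at about 7.5 times chance against 3.5 times in their primaries.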